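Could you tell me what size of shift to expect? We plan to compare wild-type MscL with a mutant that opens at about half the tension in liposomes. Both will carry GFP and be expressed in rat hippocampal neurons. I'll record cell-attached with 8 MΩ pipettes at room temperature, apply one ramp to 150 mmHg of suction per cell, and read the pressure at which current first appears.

Your expectation comes from bare membrane, whereas your measurement will come from a supported membrane being pulled for the first time. When a support takes part of a load, a sensor's apparent threshold can say more about the support than about the sensor. Different sensors then look alike until it yields.

In neurons that support is probably the cytoskeleton. Early ramps often evoke partial responses, bursts of small events whose threshold barely differs between MscL variants. You could therefore see both starting near the top of your ramp, and wrongly decide that the mutation does nothing in neurons. The evidence comes from only one mutant, so I can't promise a size for yours.

Look for the shift in the full responses that often emerge with repetition, which are larger, less noisy and close sharply on release. Start with about ten ramps per patch, letting the current recover between them. Classify sweeps by waveform, blind to variant and pressure, and average each class separately within each patch. Report the partial thresholds, but compare the variants on full responses, with cells as replicates.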